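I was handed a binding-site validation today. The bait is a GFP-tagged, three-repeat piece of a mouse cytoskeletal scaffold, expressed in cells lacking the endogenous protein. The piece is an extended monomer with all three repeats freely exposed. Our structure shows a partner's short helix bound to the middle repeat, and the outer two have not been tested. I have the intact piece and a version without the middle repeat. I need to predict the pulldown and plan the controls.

My first question is whether this deletion could make any remaining site easier to reach. That can happen when a protein folds back on itself and the deleted domain helps keep it closed. Wild-type then gives a masked baseline, and newly exposed repeats may more than replace the lost site.

My bait, however, is already extended, with every repeat exposed. There is nothing to uncover. Below saturation, recovery roughly tracks the sum of accessible fraction divided by dissociation constant over all sites. Here each fraction is already near one, so deleting a repeat simply subtracts a term. I will use the ordinary deletion test and predict reduced binding, or little change if the outer repeats supply most of it.

1. I will express the intact piece, the deletion and GFP alone, each with the same amount of partner plasmid.
2. I will check the inputs for soluble bait of the right size and comparable partner levels, so that degradation does not pass for loss of a site.
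3. I will capture the baits on anti-GFP beads, wash them identically and blot within the linear detection range.
4. I will run at least three independent experiments, normalise partner signal to captured bait and show the GFP background alongside.
5. I will include a partner whose most buried hydrophobic helix residues are changed to alanine, to establish that recovery depends on the motif.
6. I will test the middle repeat alone to see whether it is sufficient.

If the deletion falls to background and the isolated repeat binds, I will conclude that this repeat accounts for the detectable binding in this piece. If motif-dependent binding remains, I will test the outer repeats separately for ordinary redundancy. Either conclusion will apply to the construct I measured. I can set up the transfections with the baits as designed.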